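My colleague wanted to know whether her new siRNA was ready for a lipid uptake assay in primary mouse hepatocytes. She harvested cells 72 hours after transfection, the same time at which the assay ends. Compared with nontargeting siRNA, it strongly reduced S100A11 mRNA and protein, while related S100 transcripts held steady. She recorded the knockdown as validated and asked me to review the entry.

Confirm target protein loss at the time of the assay, as she has done, and proceed. Secondary S100A10 protein loss is a concern after weeks or months of S100A11 silencing in mouse liver, where it may exaggerate fibrosis benefits and obscure tumor protection. That evidence is narrow, and labs disagree about S100A10's effect on fat, so anyone moving into animals should check both in their model. Her experiment ends after three days in culture, when S100A10 protein is expected to remain intact. Her routine validation fits this assay.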